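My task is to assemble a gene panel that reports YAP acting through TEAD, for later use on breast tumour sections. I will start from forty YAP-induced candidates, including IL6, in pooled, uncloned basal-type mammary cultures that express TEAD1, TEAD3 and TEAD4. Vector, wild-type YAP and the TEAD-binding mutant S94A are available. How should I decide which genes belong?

People will ask about clone-to-clone quirks, but pooled cultures take care of those.

The easy route is to keep every gene that the mutant fails to induce. That would mean trusting a single alteration to be selective, when proteins often use the same parts for several tasks. Everything lost then gets filed under the task that the designer meant to remove. I remember this from the yeast complex that marks where DNA copying starts: a mutant used to block ATP breakdown also grips DNA poorly in stringent conditions, making breakdown look more important than it is.

For me, the hidden loss would be YAP's association with SRF. Genes relying on that factor could enter my TEAD panel, and I'd later read their expression in tumours as TEAD activity. I can't say how many of the forty are affected, but IL6 would certainly be misfiled.

S94A is too broad a probe for this sorting, as it shuts off IL6 induction although TEAD depletion strengthens it. I'll sort by depleting the three TEADs together, with wild-type YAP and vector in both knockdown and control backgrounds. CYR61 and ANKRD1 must fall before I trust anything. For each gene, I'll divide YAP minus vector under knockdown by the same difference under control shRNA. Genes near zero in healthy cultures go in, intermediate ones stay undecided, and those near or above one stay out.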